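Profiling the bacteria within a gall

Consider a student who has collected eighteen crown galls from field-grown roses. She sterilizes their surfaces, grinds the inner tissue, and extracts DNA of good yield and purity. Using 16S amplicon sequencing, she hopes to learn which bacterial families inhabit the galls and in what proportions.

Chloroplasts and mitochondria descend from bacteria, so universal primers would mostly recover the rose's own rRNA genes. She should begin with the chloroplast-discriminating V5–V7 pair 799F/1193R and remove the longer mitochondrial amplicon on a gel. Experience with this approach is mixed: host reads may virtually disappear or still exceed 90%. Only sequencing and classifying a pilot will tell her which applies.

If rose sequences still dominate, she designs a blocking oligo for each organelle detected. It should match the host perfectly, match bacteria poorly, melt above the primers, and end in a 3′ C3 spacer that polymerase cannot extend. Blockers enter the first PCR, a 25 µL high-fidelity reaction containing about 25 ng of DNA and 0.2 µM of each primer. She tries 1–2 µM blocker, adjusting it alongside annealing temperature, then bead-cleans, size-selects and indexes.

Blocking both organelles can enrich gall bacteria roughly twentyfold, although most reads will probably remain host. Evidence on bias is thin, so she compares blocked and unblocked libraries for missing taxa before fixing one protocol and budgeting reads from her lowest bacterial fraction.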